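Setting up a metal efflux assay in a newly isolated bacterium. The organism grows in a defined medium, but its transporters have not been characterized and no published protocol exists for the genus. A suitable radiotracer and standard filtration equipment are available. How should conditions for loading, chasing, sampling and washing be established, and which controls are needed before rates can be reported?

Start with a growth inhibition curve for the metal and a pilot uptake curve, then establish the wash, and only then optimize the chase. Reasonable starting conditions are as follows:

- Resuspend mid-exponential cells at an OD600 near 0.5 in defined medium at growth temperature, with a carbon source. MOPS or HEPES with low phosphate limits precipitation. Compare cells grown with and without subinhibitory metal, because exporters often need induction.
- Load with about 0.1 to 1 µCi/mL tracer and 1 to 10 µM carrier, following uptake for an hour. Choose the shortest time giving several thousand cpm per sample.
- Collect the cells and resuspend in warm medium with a 100-fold excess of unlabeled metal, initially capped near a tenth of the concentration that halves growth. Stronger chases may overload cells and slow label loss through inhibition or internal tracer dilution. Sensitivity varies, so compare several doses and a chelator chase.
- Filter 0.2 to 0.5 mL through prewetted 0.45 µm membranes (0.2 µm for small cells) at 0, 0.5, 1, 2, 5, 10, 20 and 30 minutes.
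- Wash twice with 3 mL of cold, isotonic buffer containing 1 mM EDTA. Compare one to four washes and use the fewest that give stable counts.

Before reporting rates, include cell-free filter blanks, cells loaded on ice to estimate surface binding, and a cold or energy-depleted chase. Confirm that viability holds and that filter plus filtrate counts account for the label, and verify that any uncoupler works in this organism. Measure total metal by ICP-MS in nonradioactive parallels before and after the chase, and lower the dose if it soars while label loss slows.

Fit the initial decline in at least three independent cultures and report rate constants, since absolute fluxes require the internal specific activity.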